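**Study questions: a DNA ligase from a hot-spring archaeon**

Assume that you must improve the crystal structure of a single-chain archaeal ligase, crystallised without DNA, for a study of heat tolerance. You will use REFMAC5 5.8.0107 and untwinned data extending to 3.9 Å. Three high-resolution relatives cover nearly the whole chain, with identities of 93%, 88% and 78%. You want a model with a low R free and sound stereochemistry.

**1. How should you treat hydrogens and the X-ray weight, and why?**

Set `MAKE HYDROGEN NO` and keep automatic weighting. Riding hydrogens look harmless because they are positioned from their parent atoms and add no refined parameters. Yet in REFMAC5 refinement of single-chain proteins worse than 3 Å, they usually raise R free by about half a percentage point. Omitting them usually lowers it, although any cost in clashes or geometry is unsettled. Tuning the weight by hand usually gives a slightly higher R free than leaving it automatic.

**2. Which references and refinement runs should you start with?**

References need at least 75% coverage and identity, preferably with identity above 85%. Favour the 93% and 88% relatives, because homologues of 75–85% identity usually do worse than jelly-body restraints alone. Then proceed in this order:

- Take whichever of the two has the smaller sum of global and local r.m.s.d. to your model.
- Generate ProSMART restraints from it with `-restrain_all -side -sigmatype 0`.
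- Run 40 cycles with `EXTERNAL WEIGHT SCALE 10`, `EXTERNAL WEIGHT GMWT 0.02` and `EXTERNAL DMAX 4.2`. These data need no `TWIN` keyword.
- Refine the output for 20 jelly-body cycles with `RIDG DIST SIGM 0.01` and no external restraints.

Keep the runs separate, since this sequence gives the lowest R free more often than applying both restraint types together or either alone.

**3. How do you choose the final model?**

No protocol wins for most structures, so compare your result with runs using the other close relative, both close relatives together, hydrogen-bond restraints, and jelly-body restraints alone. LORESTR automates the comparison. Ranking by R free alone falls short because the best R free often does not coincide with the best geometry. Use the Q-score, which combines R free and MolProbity percentile, and take the lowest-scoring ligase model into the heat-tolerance study.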